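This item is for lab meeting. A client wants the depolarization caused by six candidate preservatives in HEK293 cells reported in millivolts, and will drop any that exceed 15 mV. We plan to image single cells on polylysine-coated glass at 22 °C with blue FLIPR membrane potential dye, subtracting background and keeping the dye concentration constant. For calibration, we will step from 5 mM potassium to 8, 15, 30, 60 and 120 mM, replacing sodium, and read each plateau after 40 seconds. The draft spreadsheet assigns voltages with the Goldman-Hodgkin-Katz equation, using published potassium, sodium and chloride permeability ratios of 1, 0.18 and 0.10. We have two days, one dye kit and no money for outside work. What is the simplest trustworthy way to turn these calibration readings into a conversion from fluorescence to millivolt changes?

The potassium steps give fluorescence readings, but every voltage in the spreadsheet would come from permeability ratios never measured in these cells. HEK293 conductances vary with culture conditions, and wrong ratios could still yield a smooth curve.

The error could change the verdicts. Ignoring chloride for illustration, with sodium plus potassium totaling 145 mM, the step from 5 to 30 mM gives 58.5 × log[(30 + 0.18 × 115)/(5 + 0.18 × 140)] = 13 mV. A sodium ratio of 0.05 instead gives 58.5 × log(35.75/12) = 28 mV. Background and dye concentration are already controlled, but neither fixes this scale.

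Patch clamping would settle it but is impractical without an available rig. Imposing a known permeability is cheaper. Valinomycin risks interacting with the anionic dye, whereas gramicidin in sodium-free solution makes potassium set the voltage with less of that risk.

The best plan is therefore to keep the potassium series, replace all sodium with N-methyl-D-glucamine, and add about 1 µM gramicidin to the calibration coverslips. First record each cell's baseline in normal saline, and normalize its subsequent plateaus to that value. Plot these against 58.5 × log(K/5), with K in mM. Internal potassium cancels from voltage differences provided it stays steady. Read each preservative's normalized response, measured without gramicidin, off this curve and subtract the value corresponding to baseline.

Two precautions are worthwhile. Confirm that the 40-second readings are flat and repeat on returning to an earlier step, since slow equilibration or ion loss could distort the curve. Also apply each preservative to gramicidin-clamped cells, where a fluorescence shift would suggest dye interference.

This should separate clear passes from clear failures within two days. Accuracy of roughly 5 mV is a reasonable but unverified expectation, so results that close to the cutoff should be reported as borderline.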